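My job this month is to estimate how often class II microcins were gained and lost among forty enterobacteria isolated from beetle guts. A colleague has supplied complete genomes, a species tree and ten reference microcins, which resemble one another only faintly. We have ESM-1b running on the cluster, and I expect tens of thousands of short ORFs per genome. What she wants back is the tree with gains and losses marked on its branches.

Every inferred loss will rest on a zero in my presence table, so I need trustworthy zeros. The ranking metric matters most. Cosine similarity is the habit, but at genome scale it can miss a real microcin with every query, and I would then draw search failures as evolutionary events. It may fail because it ignores vector length, though that is unproven.

1. I will take ORFs of 30–150 residues from all six frames, because gene callers can overlook these genes.
2. I will embed them and the full-length references, average over residues, and leave the vectors unscaled. Normalizing to unit length would make Euclidean distance reproduce the cosine order.
3. For each reference q and ORF x, I will calculate the Manhattan distance, Σ|qᵢ − xᵢ|, and put the smallest first. Raw Euclidean distance should behave similarly.
4. The evidence is narrow and other groups have had mixed outcomes, so I will plant the references among one entire genome's ORFs and require them to find each other in the top five, discounting self-matches. A few hundred decoys could conceal a failure.
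5. I will plot each query's 50 lowest distances and prioritize ORFs that place in the top two repeatedly, with a gap behind them.
6. Since false positives may be common, I will screen for a 15–18-residue double-glycine-type leader, hydrophobic positions −4, −7 and −12 relative to cleavage, and roughly 12–26% glycine. I will also check for a nearby peptidase-containing ABC exporter and membrane fusion protein.
7. I will search every genome independently for that exporter. A genome with an exporter but no candidate gets scored as unknown.

Only after the control passes will I enter "not detected" anywhere. Then I can reconstruct gains and losses, noting that the presences are still predictions.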